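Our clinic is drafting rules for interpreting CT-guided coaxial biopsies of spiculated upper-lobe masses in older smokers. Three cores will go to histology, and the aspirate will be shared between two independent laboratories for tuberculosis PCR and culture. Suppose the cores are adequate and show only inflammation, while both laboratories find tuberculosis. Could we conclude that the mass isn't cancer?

Best answer: Most people would ask about laboratory contamination, but agreement between independent laboratories makes that unlikely.

Look instead at how your negative finding would be reached: by examining just one of two samples. Even the better of two methods has blind spots, and a poorer method can cover some of them if its own lie elsewhere.

Your aspirate would never have been examined for tumour. Cores miss roughly one cancer in eight, sometimes while appearing adequate and benign, and cancers are occasionally infected too. You could diagnose tuberculosis, but closing the case might leave a cancer untreated.

Add an aspirate cell block to the protocol. Although less sensitive alone, it appears to halve the misses when combined with cores. The evidence is retrospective and the explanation unknown. Draw the aspirate through the introducer just before withdrawal, reserve unfixed portions for PCR and culture, and put the rest in formalin. Accept malignancy in either specimen, and keep investigating a suspicious mass even if both are negative.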